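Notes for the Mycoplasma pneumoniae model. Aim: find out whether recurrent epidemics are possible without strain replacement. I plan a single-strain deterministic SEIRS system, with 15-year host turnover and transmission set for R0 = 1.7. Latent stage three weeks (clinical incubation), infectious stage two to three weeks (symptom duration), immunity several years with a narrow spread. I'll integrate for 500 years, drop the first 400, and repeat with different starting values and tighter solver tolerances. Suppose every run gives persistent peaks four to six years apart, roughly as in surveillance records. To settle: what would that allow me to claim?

Suppose our claim turned out wrong despite all those checks. Where would we look? We might have mistaken a slowly fading oscillation for a lasting one. But it would have to survive 400 years, roughly 80 cycles, from every starting point. Steady, matching amplitudes over the last century would dispose of that, and tighter tolerances cover numerical artefacts.

The solver checks can't see our biological assumptions. Symptom duration need not equal infectiousness, and 15-year turnover resembles a childhood population. The narrow spread of immunity matters most, because it returns people to susceptibility together, whereas exponential waning generally gives damped cycles. These choices could shift the period or remove the cycles, but we are asking only what is possible, and they are plausible enough for that.

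We could also be carrying infection through troughs on fractions of a person. With R0 at 1.7 and stages lasting weeks, declines are fairly gentle, so this is unlikely in a national population. The minimum prevalence will tell us.

We can therefore claim that, under these assumptions, one strain with waning immunity is sufficient to sustain epidemics every four to six years, so recurrence alone does not require strain replacement. We should state the immunity distribution explicitly, and stop short of claiming that this mechanism drives real epidemics or that strain replacement plays no part.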